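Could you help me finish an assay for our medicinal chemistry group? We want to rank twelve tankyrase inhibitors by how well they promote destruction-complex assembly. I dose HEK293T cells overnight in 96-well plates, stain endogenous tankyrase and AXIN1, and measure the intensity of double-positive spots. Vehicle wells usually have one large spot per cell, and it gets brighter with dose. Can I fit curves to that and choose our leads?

The telling detail is the single large spot already present in vehicle-treated HEK293T cells. This lineage expresses adenoviral E1B-55k, which draws native tankyrase, AXIN1, APC and DVL2 into a perinuclear aggregate, usually one per cell and 1–4 µm across. No transfection is needed. Tankyrase inhibition brightens both of your markers there, so a smooth dose curve could reflect accumulation in an aggregate whose ability to degrade β-catenin is unknown.

Experience is mixed across laboratories, so establish what your spots are before ranking anything.

1. Stain vehicle and treated wells for E1B-55k alongside your markers, using a direct conjugate if necessary. Include γ-tubulin in some wells. Bodies can overlap this centrosome marker, and whether those involve E1B-55k is unresolved. Position will not decide it.
2. Acquire z-stacks and define positive E1B-55k signal against a line that lacks it. Build a 3D mask, fill its cavities to capture the core, and allow a margin for resolution and channel misalignment. Review it by eye, as the rule has no formal benchmark.
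3. Put every overlapping spot in an E1B-associated category. Only then choose thresholds for fainter spots. A size cutoff is no substitute.
4. Repeat the dosing after two separate E1B-55k siRNAs and a control siRNA, blotting at about 72 hours. See which bodies persist, and mask residual rods, which can retain tankyrase.
5. Plot aggregate, other punctate and diffuse signal separately, from at least 100 cells per condition.
6. Confirm the ranking in an unrelated line with a working WNT pathway and no E1B-55k. Give this the most weight when choosing leads, since image processing cannot reverse sequestration.

If you follow up with a WNT reporter in HEK293T, include the knockdown again. It can alter responsiveness even when total protein levels look normal.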